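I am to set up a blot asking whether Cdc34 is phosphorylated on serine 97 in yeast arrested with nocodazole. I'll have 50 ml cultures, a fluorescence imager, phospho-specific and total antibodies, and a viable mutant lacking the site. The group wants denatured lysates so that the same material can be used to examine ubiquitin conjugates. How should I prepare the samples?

Anyone would ask whether a band might be a cross-reaction, and the mutant will settle that. But it only helps if I get a band. I have nothing yet for interpreting an empty lane, and I am about to pick a treatment that every sample will undergo. Opening cells is part of the measurement, and methods that release the same protein need not preserve the same signals from it.

The request for denatured material nudges me towards heating the cells in SDS. Yet that can leave phosphoserine 97 undetectable while total Cdc34 looks fine, and adding fluoride and EDTA is no guarantee. Wild type would then resemble the mutant, and I would record that arrested cells lack the modification. I can't pin this on temperature, because the responsible part of the procedure is unknown.

Fortunately, glass-bead lysis in 8 M urea also denatures, and it allows this site to be seen without enrichment. I'll try it against hot SDS on a single unarrested culture, split, spun at 4°C and frozen in liquid nitrogen. The urea pellet gets about 300 µl of buffer and three one-minute rounds with 0.5 mm beads, cooled in between, aiming for 5 µg of protein per µl. I won't heat it after adding loading buffer. Then 50 µg of each goes on one gel, and whichever gives the better phospho-to-total ratio is the method I'll take to the arrested cells and the mutant.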